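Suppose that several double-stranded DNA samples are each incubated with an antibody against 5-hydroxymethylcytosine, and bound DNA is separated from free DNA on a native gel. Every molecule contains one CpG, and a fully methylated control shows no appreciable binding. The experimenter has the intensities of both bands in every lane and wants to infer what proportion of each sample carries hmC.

Each CpG has two cytosines, so hmC occurs as hmC/C, hmC/mC or hmC/hmC. Call their proportions x, y and z, and their binding probabilities a, b and c. With antibody in excess,

shifted/(shifted + free) = ax + by + cz.

This generally tracks x + y + z only if a = b = c. Yet a can stay near zero at high antibody concentration while b and c are substantial. The methylated control measures none of them. Evidence covers only one polyclonal, so measure each coefficient by titration against pure, sequence-matched duplexes. If a falls below b, binding depends on the partner strand and underrepresents hmC/C.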